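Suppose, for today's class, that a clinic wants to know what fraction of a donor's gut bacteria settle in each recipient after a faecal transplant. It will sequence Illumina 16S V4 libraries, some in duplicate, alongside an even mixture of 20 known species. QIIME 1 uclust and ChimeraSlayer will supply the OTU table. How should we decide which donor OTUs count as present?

Many people raise the abundance threshold until the mixture shows 20 OTUs, but harsh thresholds can erase true members and halve faecal richness. That changes the very list we score engraftment against. So filter lightly, and check that every known species survives. This pipeline can still leave the mixture several times too rich. If it does, examine the extras for chimeras and contamination, and switch to UPARSE, mothur or a denoiser, because the excess comes largely from processing. We will score engraftment on that lightly filtered table, tightening it only if the stool duplicates support doing so.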